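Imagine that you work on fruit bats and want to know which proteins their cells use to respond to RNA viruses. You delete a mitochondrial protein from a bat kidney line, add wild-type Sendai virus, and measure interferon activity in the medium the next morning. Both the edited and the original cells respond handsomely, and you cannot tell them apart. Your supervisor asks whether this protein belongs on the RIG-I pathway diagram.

Your honest answer is that you don't know yet. You have unchanged secretion for one virus, one dose and one morning. Take away MAVS and this assay will tell you. Take away a protein that carries part of the signal, and it may look perfectly healthy.

If you remember one thing, make it this: ask the cells again with different stimuli. Obtain the established Sendai strains deficient in C or V, the interferon antagonists, and use them alongside wild type at matching doses and times. Bring in Newcastle disease virus. Transfect in vitro-transcribed double-stranded RNA, so that there are no viral proteins at all. For MDA5, transfect long poly I:C.

Why might wild type hide a defect? Antagonism is plausible, but the mechanism is unsettled. And our knowledge comes from a little work on TRAF6 in mouse fibroblasts, so your panel is how you find out about bats.

Next, remember that the pathway forks. NF-κB can collapse while interferon carries on, so measure IL-6 with IFNα and IFNβ, using saved medium first, and back it up with NF-κB DNA binding. Look at IRF3 dimers, but keep going even if they are normal. Follow the IRF7-dependent IFNα transcripts. In mice those are the subtypes other than α4, and you must establish the bat equivalents. Collect early, and measure protein too, because a day later the transcript difference may point backwards.

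For phosphorylation, give both lines equal IRF7 expression. Divide every phospho-IRF7 reading by total IRF7 before stimulation, since stimulation eats away your denominator.

Finally, return the missing protein, repeat whichever challenge exposed a weakness, and ask whether the knockout holds back viral replication less well. If several defects appear and are rescued, draw the protein in, with a possible parallel arrow for any interferon that survives. If nothing differs anywhere, leave it off for this cell line, remembering that another protein could be covering for it.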